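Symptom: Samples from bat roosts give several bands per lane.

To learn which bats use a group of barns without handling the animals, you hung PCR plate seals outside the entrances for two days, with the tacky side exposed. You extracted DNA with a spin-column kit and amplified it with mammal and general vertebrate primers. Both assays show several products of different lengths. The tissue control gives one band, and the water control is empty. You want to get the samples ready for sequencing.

The telling detail is that the extracts came from adhesive film. Plate seals hold dust well, but their extracts tend to give non-specific products with both kinds of primer. The clean tissue control also points towards the samples. It is tempting to change kits, alter the lysis time, omit swabbing or remove inhibitors, but these measures are unlikely to clear the bands. The remedy is to replace the collector.

1. Hold the library order and freeze the extracts. What species they would yield is unknown, so the gel says nothing about whether bats are present.
2. Resample with dry sterile cotton gauze, about 7.5 cm square, on decontaminated steel rings. Avoid substituting paraffin dressings, which may give only about half as many taxa.
3. Hang more than twelve per barn if possible, open to falling and windblown dust and clear of flight paths. Retrieve them after two days and store them at −20°C, along with an unexposed blank.
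4. Extract each square whole with DNeasy Blood & Tissue. The kit matters greatly, since another can erase most of cotton's advantage. Lyse for one hour without bead beating. Elute twice with 50 µL, waiting five minutes before the first spin.
5. Run both primer pairs, adding a human blocker to the mammal assay. Begin at 40 cycles and adjust until the gel shows clean bands of the expected size. Pool triplicate reactions for sequencing.
6. Count wild taxa per collector, listing livestock separately. Plot cumulative taxa against collector number and add collectors while the curve rises. Total DNA concentration is a poor guide to success.

The evidence for this pairing is limited and does not come from barn roosts, so try one building first. Detections are sporadic, and a barn with no bat reads may still be occupied.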